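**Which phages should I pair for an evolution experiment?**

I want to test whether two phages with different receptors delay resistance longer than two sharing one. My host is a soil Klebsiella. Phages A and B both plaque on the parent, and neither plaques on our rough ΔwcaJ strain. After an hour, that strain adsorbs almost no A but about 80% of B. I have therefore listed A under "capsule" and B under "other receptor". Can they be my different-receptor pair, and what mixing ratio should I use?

**Best answer:** Settle B's assignment before choosing a ratio, because both phages may depend on capsule. A rough wcaJ mutant can hold on to high-molecular-weight polysaccharide and bind most of a phage in an hour, although a similar-looking mutant binds very little. A's failure to bind does not exclude this, since phages may differ in what they need. You could end up comparing two same-receptor treatments.

The decisive addition is a mutant in another capsule gene. Run it alongside ΔwcaJ, the parent and, ideally, a spontaneous rough survivor of B.

First, see what each still makes. Put about 10⁹ CFU through hot phenol-water extraction, protein and nucleic acid removal, ethanol precipitation, ultracentrifugation to remove LPS, and dialysis. Separate the products by 12% SDS-PAGE and stain with alcian blue, keeping a separate silver stain for LPS. Judge chain sizes, because total sugar can stay level while capsule drops.

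Next, follow both phages at matched cell densities, with samples at 10 and 60 minutes. Finish earlier on any host that would release progeny. Percent bound equals 100 × (1 − free titre / titre in a cell-free tube of the same age). Log individual plaques separately from cloudy spots, which enzymes alone may produce.

If B accumulates only on mutants with large polymer, provisionally group it with A and find another partner. A non-binding mutant with intact LPS and candidate proteins strengthens that decision. If B binds without detectable polymer, pursue the other receptor with double mutants. Even then, one capsule mutation already blocks plaques of both phages, and no ratio fixes that shared resistance.

Support for the polymer explanation is limited, and other groups' results are mixed. Verify it locally with capsule antiserum or a specific depolymerase, complement the deletions, and check whether neighbouring transferases are still expressed normally.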